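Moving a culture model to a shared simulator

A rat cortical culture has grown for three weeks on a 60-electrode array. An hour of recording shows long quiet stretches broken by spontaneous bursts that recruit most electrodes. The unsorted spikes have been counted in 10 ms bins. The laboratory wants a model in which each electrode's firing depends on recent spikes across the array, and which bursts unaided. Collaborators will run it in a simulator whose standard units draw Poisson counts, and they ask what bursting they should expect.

Fit a coupled generalized linear model with negative-binomial counts, and deliver the count distribution along with the weights. Its noise appears to be what ends the bursts.

One might expect extra noise to ignite bursts, so that Poisson units would merely burst less often. But for mean λ and shape r, the variance is λ + λ²/r, and the excess falls mostly inside bursts. With r = 0.2 and λ = 1, 70% of bins are empty, against 37% under Poisson. Once excitation holds the network near saturation, large counts add little drive, whereas runs of zeros can collapse the activity.

With unchanged parameters, therefore, expect Poisson units to give frequent, prolonged bursts. Expect very sparse bursting if you refit under Poisson, since the new couplings apparently cannot sustain the high state.

1. Set λ = λmax/(1 + exp(−H))^γ, where H is the bias plus filtered spikes, minus adaptation. Fit λmax and γ. An exponential nonlinearity is unlikely to burst properly.
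2. Fix r near the mean count separating quiet from bursting. Start with five times the median electrode's mean count per bin.
3. Replace self-history filters with adaptation variables, c ← c(1 − dt/τ) + S·dt/τ, for count S and bin width dt. Fit about five timescales τ and their gains, shared across electrodes.
4. Run the model on its own spikes. Compare burst durations, sizes, intervals and electrode activation order with the recording, because even a model that cannot burst may predict the next bin well.
5. In the simulator, draw g from Gamma(shape r, scale 1/r) independently for each electrode and bin, then sample Poisson(gλ). This reproduces the fitted distribution exactly.

The evidence for these expectations is narrow and qualitative. The effect should weaken if λ stays well below r during bursts or adaptation alone ends them. If the last step is impossible, simulate both samplers and report the differences you measure.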